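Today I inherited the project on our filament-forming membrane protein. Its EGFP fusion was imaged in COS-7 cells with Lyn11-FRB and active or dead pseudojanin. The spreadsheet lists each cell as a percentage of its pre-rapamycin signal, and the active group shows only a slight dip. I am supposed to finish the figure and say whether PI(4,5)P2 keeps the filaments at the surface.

I need to know what that 100% represents. If Lyn11-FRB had already driven protein into the cytosol, the percentages would conceal it, and the dead-enzyme cells would be equally affected. There is little evidence on how often this happens, so I will measure it.

I will prepare the fusion by itself, with anchor and with everything, plus a free EGFP well, holding expression, DNA amount and timing constant. Without rapamycin, I will inspect the filaments and compare unscaled L = 100 × M/(M + C), where M and C are mean membrane and cytosolic brightness.

Complete release would leave 100 × L(EGFP)/L(baseline), so near the floor a slight dip could be all that is possible. A lowered baseline means trying less anchor and rechecking both localization and reporter release.

The figure also needs an anchor-free panel comparing about 14 hours of constitutively active 5-phosphatase IV, inactive enzyme and no enzyme. Parallel wells should lose surface PI(4,5)P2 reporter but keep phosphatidylserine reporter. Filament loss unique to active enzyme would support dependence, without separating recruitment, assembly and indirect effects.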